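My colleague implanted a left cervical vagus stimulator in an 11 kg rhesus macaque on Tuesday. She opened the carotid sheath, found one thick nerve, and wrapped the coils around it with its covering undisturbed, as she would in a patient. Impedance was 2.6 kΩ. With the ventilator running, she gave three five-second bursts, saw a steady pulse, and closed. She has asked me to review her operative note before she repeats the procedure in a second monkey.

Find the sympathetic trunk and separate it before placing any coil. In this species it tends to lie against the vagus or fuse with it, so her one thick nerve may have been two. She should follow it under magnification through the whole 3 cm exposure. Wherever the nerves share a covering, she should gently open it and divide them without injuring fascicles, despite the usual rule about preserving epineurium. Both contacts and the anchor must exclude the trunk.

Tuesday's implant remains unverified. Impedance does not identify nerves, and a steady pulse does not exclude sympathetic stimulation. The useful sign is slowed breathing, which a ventilator masks and which takes about 15 seconds to begin.

Next time, she should allow spontaneous breathing under propofol and give 30-second trains (biphasic, 30 Hz, 100 µs per phase), flanked by rests at least as long. Starting at 0.2 mA, she should increase the current until respiration repeatedly drops by over 20%, expecting little cardiac change. Tachycardia calls for inspection, reseating, and retesting, which also checks this sparsely documented warning sign.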